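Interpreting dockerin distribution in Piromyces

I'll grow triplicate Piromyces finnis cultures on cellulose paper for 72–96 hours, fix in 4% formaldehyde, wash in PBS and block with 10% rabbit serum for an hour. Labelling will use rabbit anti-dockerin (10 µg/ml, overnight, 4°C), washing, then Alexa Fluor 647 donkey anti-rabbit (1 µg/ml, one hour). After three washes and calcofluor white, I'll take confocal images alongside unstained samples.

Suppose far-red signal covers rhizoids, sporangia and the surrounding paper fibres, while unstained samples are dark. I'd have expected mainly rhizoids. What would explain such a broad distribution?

My first thought is background from the fixed fungus or the paper, but the dark unstained samples largely exclude autofluorescence at these settings. Calcofluor does bind both fungal walls and cellulose, which matches the pattern, yet it emits blue light and should contribute very little to a sequentially acquired far-red channel.

Next I follow what the secondary antibody can bind. It recognises rabbit IgG, and the sample has been blocked in rabbit serum. At 10%, that supplies roughly 1 mg/ml of IgG, about a hundred times the concentration of the primary. Some will adsorb to paper and fungal surfaces, some may attach to residual fixative groups, and natural antibodies may recognise wall polysaccharides. Washing removes free IgG, but a block works by leaving protein behind, and even a small retained fraction could rival the specific label. The donkey antibody cannot distinguish this from anti-dockerin. Unstained samples lack the secondary, so they would be dark either way.

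Could the distribution be real? Anaerobic fungi release dockerin-bearing enzymes and cellulosomes that bind cellulose, so some signal on paper is plausible after three or four days, and I cannot exclude some on sporangia. However, these images could not separate that from the rabbit IgG applied to every surface. Even the rhizoid signal would be uncertain.

The likeliest explanation is therefore that the anti-rabbit secondary is detecting the rabbit serum block. I would use fresh samples blocked with normal donkey serum or IgG-free BSA, with a no-primary control and nonimmune rabbit IgG at 10 µg/ml. To confirm the cause, I would compare no-primary samples under the two blocks, expecting broad fluorescence with rabbit serum and little with donkey serum. Only staining that survives the change and depends on anti-dockerin should be read as dockerin localisation.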